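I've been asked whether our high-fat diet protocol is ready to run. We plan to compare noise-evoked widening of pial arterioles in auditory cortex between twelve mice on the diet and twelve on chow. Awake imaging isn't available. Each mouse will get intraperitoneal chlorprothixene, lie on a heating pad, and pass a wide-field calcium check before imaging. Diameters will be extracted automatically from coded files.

Observer bias is the obvious objection, since fat mice are recognisable, but automated analysis of coded files answers it.

What bothers me is that our quality check tests one tissue and our endpoint comes from another. If a drug disables only the second, every animal passes and none can show the effect. Giving it to both groups doesn't help, because an impairment can't be seen against controls that hardly respond. Our neurons could pass while our arterioles stay still, and I'd report that diet does no harm.

So it isn't ready. Chlorprothixene can wipe out most sensory-evoked dilation with little change in wide-field calcium responses, although not every lab finds the same. I'll replace it with about 1% isoflurane after a brief induction, identically in both groups, with no sedative beforehand. That should give later but preserved or larger dilation. I won't let the dose creep past about 1.5%, where responses reportedly weaken. I'll pilot mice from both diets, wait for stable resting diameters, and set the peak window from those traces. I'll sign off when chow controls dilate clearly more with noise than in silence.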